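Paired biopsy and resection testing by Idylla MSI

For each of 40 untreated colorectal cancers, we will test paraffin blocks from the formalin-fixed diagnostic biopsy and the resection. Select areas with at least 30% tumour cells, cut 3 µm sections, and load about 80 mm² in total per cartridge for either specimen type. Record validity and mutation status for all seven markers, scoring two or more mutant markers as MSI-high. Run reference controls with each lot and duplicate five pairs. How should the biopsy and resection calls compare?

The Idylla MSI assay was developed for formalin-fixed, paraffin-embedded colorectal cancer, which is what you have in both arms. It relies on enough amplifiable DNA and enough tumour for shortened homopolymer alleles to show in the melting curves. Your 30% tumour content exceeds the usual 20% minimum, and neither specimen has been depleted of tumour by treatment.

The one departure is your 3 µm sections, which could supply too little DNA. However, the cartridge digests the tissue, so volume matters more than thickness. The usual minimum of 50 mm² at 5 µm is 0.25 mm³, and your 80 mm² at 3 µm gives 0.24 mm³. Nuclei cut by the blade still yield DNA long enough for these short amplicons. At very roughly tens of thousands of genome copies, input would probably need to fall severalfold before failures became common, and a shortage would tend to produce flagged invalid markers rather than false instability. Small biopsies will simply need several sections to reach your area.

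A biopsy could also miss an unstable part of the tumour. But mismatch repair loss is usually early and shared throughout a colorectal cancer, provided you sample carcinoma rather than adjacent adenoma. Individual markers can vary between regions, but MSI-high tumours usually have four or more mutant markers, so losing one seldom crosses your threshold.

You should expect nearly all runs to be valid and the calls to agree in all or almost all pairs, most likely 39 or 40 of 40. In an unselected series, roughly five to seven cancers should be MSI-high in both specimens, with occasional differences in single markers. The plan can run as written, and any discordant pair can be resolved by reviewing tumour content and mismatch repair immunohistochemistry.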